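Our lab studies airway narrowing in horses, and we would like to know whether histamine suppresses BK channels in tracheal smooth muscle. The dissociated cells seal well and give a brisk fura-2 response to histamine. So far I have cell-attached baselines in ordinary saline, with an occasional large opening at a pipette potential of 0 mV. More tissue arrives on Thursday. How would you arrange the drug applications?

Raise cytosolic calcium and keep it high before any histamine reaches the cell. After your baseline, apply 1 µM ionomycin in saline with 1.8 mM CaCl2, wait for steady activity, and then introduce histamine in that same solution.

Applied alone, histamine would stimulate BK through the calcium response you have seen, possibly cancelling any suppression. Your occasional openings also leave little room for a decrease. Ionomycin addresses both difficulties while keeping calcium-dependent enzymes working, whereas chelation or store depletion might switch off the route to the channel.

Start with three to five minutes per period, extending until consecutive segments agree. Calculate NPo, the time-averaged number of open channels, and report the fraction lost from the ionomycin plateau. Interleave ionomycin-plus-vehicle cells for rundown and histamine-only cells for comparison. Watch unitary amplitude, since membrane potential can drift.

Support for this approach is limited to angiotensin II in rat renal arteriolar cells, so use your fura-2 setup to verify that histamine adds no calcium after ionomycin. A positive result establishes suppression under high calcium only.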